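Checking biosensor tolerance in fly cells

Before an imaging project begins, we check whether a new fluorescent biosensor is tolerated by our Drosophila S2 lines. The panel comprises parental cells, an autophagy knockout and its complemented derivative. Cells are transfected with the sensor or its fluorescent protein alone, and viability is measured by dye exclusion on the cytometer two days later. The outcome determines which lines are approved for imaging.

1. Give every line additional wells containing reagent without DNA. Autophagy-deficient cells may die from expressing even the plain fluorescent protein, making a harmful sensor look safe by comparison.
2. For both plasmids, calculate viable fraction / that line's reagent-only viable fraction. This reveals sensitivity and rescue that a sensor-to-fluorophore ratio would cancel.
3. Accept the fluorescent protein as a reference only if it scores near one throughout the panel. Evidence from mammalian cells is sparse and may not transfer to S2 cells.
4. Otherwise, base approval on the step 2 values and record both, because imaged cells bear the whole cost of expression.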